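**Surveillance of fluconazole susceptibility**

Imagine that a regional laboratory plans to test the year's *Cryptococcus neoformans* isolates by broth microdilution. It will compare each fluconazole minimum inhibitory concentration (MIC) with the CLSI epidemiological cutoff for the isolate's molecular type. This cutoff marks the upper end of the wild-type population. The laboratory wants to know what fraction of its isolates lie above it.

Most microbiologists would begin with the reference assay in air, and here they would be right. In broth, 5% CO2 increases the susceptibility of *C. neoformans* to triazoles such as fluconazole, and it uncovers activity of the compound MBX-7591 that air testing misses. Researchers therefore test in both atmospheres before rejecting a candidate drug for this yeast. This laboratory is instead classifying isolates against a cutoff derived in air. An MIC lowered by CO2 could put an isolate on the wrong side of it.

Prepare twofold fluconazole dilutions in RPMI 1640 buffered to pH 7 with 165 mM MOPS. Add 500 to 2,500 cells/mL, and include growth controls, sterile wells and a quality-control strain. Incubate in air at 35°C, reading the cryptococcal plates at 72 hours. The MIC is the lowest concentration giving about 50% less growth than the drug-free control.

For runs that pass quality control, divide the number of isolates above their cutoff by the number tested, and report that as the non-wild-type fraction.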